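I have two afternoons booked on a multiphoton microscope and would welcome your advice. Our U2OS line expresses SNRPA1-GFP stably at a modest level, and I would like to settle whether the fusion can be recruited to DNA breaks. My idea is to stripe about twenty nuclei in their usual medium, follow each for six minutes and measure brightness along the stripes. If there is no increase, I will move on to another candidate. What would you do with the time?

Spend the first afternoon comparing vehicle with short inhibitor treatments. In its usual medium your line will show little or no stripe, and you would abandon a protein that can be recruited. Although you might expect shutting down transcription to weaken the signal, it brings the stripe out, as does inhibiting splicing.

1. Seed dishes for vehicle, 50 μM DRB and 100 nM spliceostatin A, with equal solvent in each. Prepare GFP-only cells the same way. GFP itself is not recruited, so they are your negative control.

2. Stagger dosing so that every dish gets at least one hour and not much longer. Avoid dosing on an earlier day, since prolonged DRB lowers RAD51 and two days in spliceostatin A raises the damage marker γH2AX.

3. Capture each nucleus before damage and note its brightness. Use the same power, dwell time and track size throughout, and start the movie immediately.

4. Remove background, then work out R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Above one means recruitment and below one means exclusion, provided the shift is larger than the variation in undamaged areas.

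5. If no condition gives a stripe, fix the irradiated cells and stain for γH2AX. Missing tracks mean you should adjust the laser and repeat.

6. If damage is present without recruitment, or you want a stripe without drugs, use the second afternoon for transient expression. Transfect parental U2OS cells beforehand and pick nuclei about two to four times as bright as your line at the same imaging settings.

A stripe obtained by either route shows what the fusion can do, without establishing that endogenous SNRPA1 normally does it. If you get one, keep the candidate and report recruitment as inhibitor-dependent or as seen on transient expression. Move on only if both drugs and transient expression show nothing despite confirmed damage.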